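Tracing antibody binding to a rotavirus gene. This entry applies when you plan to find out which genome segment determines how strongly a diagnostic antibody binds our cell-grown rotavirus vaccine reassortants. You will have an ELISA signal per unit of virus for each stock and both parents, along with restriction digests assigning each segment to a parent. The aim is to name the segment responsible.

1. Sequence every segment of the passage used in the ELISA, alongside our own parental stocks. In egg-grown influenza A vaccine reassortants, digests occasionally miss a second parental version, and nearly all stocks carry amino acid changes. Either could mislead you here, so rotavirus gets the same check.
2. Read the raw Sanger traces wherever the parents differ. Both alleles at several sites along a segment mean a mixed sample.
3. Repeat mixed results on freshly extracted RNA with a no-template control, to separate a mixed stock from a handling artefact. If the mixture persists, try plaque purification first, then sequence and assay several subclones.
4. List all amino acid differences from the parents, because a single substitution can alter binding without altering a digest.
5. Assay independently derived reassortants, because subclones inherit their founder's mutations. Sequence these too, since separate crosses can share changes.
6. Name the segment only if binding follows it across the verified clones. If binding follows a substitution instead, report that substitution as the candidate.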